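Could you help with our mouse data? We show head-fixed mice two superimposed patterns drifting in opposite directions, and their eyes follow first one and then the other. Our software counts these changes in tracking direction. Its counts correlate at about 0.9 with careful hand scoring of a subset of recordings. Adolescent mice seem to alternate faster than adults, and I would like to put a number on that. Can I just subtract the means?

That subtraction probably gives too small an answer. Even with your correlation, software can overcount slow alternators and undercount fast ones. A steady trickle of false events plus a fixed proportion of misses would do it. Support for this is slim, and I wouldn't presume it holds in mice, so test it directly.

Show both age groups a single pattern that physically reverses, at rates spanning your data. Fit software rate = h × reversal rate + f, and compare this with the same fit against hand scores, remembering that scoring noise flattens slopes. A slope below one with a positive intercept is the warning sign.

Next, compare coefficients, eye closures and pupil loss between ages. If they agree, divide your difference by h. If not, convert each age separately using (rate − f)/h. Noisier tracking in adolescents could actually inflate your effect.

Leave the smoothing alone until you have checked whether short episodes are really missed more often.

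Resample mice through calibration and comparison for intervals, validate on spare recordings, and give both raw and adjusted figures. This validates counts of tracking changes, without establishing what mice perceive.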